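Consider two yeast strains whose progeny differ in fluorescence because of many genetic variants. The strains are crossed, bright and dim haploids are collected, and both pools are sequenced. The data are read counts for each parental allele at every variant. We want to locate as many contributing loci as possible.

Selection shifts an allele according to its carriers' average phenotype. Let its effect be a, and that of a neighbor from the same parent be b. A fraction R of progeny are recombinant, which reverses the neighbor's contribution. The apparent effect is therefore

a + b(1 − R) − bR = a + b(1 − 2R).

When b = −a, only 2Ra remains, so close opposing loci nearly vanish in a single cross. Further sorting acts mostly on this remainder.

For close loci with single-meiosis recombinant fraction r, the first meiosis contributes r. Each later one adds about r/2, because only half of randomly mated diploids are heterozygous there. After n meioses, R ≈ r(n + 1)/2. Three meioses thus nearly double the remainder.

Hence, mate the spores randomly and sporulate again, twice, in large, unselected populations. Sort afterward, and sacrifice repeat sorts before meioses. More loci should appear, better resolved.

The derivation does not establish how common opposing neighbors are, and laboratories report mixed results. Test your cross by comparing one and three meioses at equal false discovery rates.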